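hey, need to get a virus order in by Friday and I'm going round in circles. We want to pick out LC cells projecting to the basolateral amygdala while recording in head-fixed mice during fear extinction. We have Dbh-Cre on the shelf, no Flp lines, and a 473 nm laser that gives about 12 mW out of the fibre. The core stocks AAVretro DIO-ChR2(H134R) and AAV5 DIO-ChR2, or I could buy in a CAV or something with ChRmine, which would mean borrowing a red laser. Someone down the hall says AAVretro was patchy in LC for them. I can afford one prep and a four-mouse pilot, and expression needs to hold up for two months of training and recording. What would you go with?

I'd buy a Cre-dependent CAV-2 carrying ChR2 and inject it into the BLA. CAV-2 enters LC axons well, expression generally lasts months, and your laser is ample. Confirm stock and delivery before Friday.

Inject about 300 nl, wait three to four weeks, and tag over LC with both 5 to 10 ms and 1 s pulses at 5 to 10 mW. Count LC units consistently excited by either, since weakly expressing cells respond slowly and LC cells appear to inhibit their neighbours. Evidence for this is mixed, so check that conclusions hold without the slow responders. Check that expression is confined to TH-positive cells in two mice at four weeks, and take the other two through the full schedule.

The alternatives suit different constraints:

- AAVretro is my fallback if CAV is unavailable, though patchy uptake would cost you tagged cells.
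- AAV5 in LC gives strong expression, but identifying the projection needs low-yield antidromic collision testing from BLA.
- ChRmine only justifies borrowing a laser if light reach proves limiting.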